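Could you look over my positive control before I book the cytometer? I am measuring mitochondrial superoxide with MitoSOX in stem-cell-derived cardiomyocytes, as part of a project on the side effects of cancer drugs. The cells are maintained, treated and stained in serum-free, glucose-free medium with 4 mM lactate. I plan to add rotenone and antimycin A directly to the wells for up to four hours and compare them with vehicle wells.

The MitoSOX response to respiratory inhibitors can depend on the available fuel. Glycolytic cancer cells may barely respond over several hours unless glucose is withdrawn during treatment, although results vary between labs. Your cardiomyocytes respire on lactate and have no glucose to withdraw, so go ahead as planned.

Add the inhibitors to their current medium, stain with MitoSOX and a compatible viability dye, and check that the live-cell median rises above vehicle. Sample early, because these cells tolerate respiratory blockade poorly, and keep the shortest exposure that gives a clear shift.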